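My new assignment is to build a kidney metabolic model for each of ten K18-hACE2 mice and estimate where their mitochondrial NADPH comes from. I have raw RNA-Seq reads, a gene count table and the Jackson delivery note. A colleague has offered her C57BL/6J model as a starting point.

A C57BL/6J model may have the NNT reaction switched off. That could be wrong for all ten mice, because this line's mixed origin means even direct purchases can carry intact Nnt.

Gene counts won't decide it, since the deleted allele is transcribed. I'll search each mouse's reads for exact 31-base matches to exon 2 and to exon 9, verified as inside the deletion. With both present, I'll allow the reaction. With ample exon 2 but no exon 9, I'll close it. Sparse coverage means PCR for both alleles before I model that animal.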